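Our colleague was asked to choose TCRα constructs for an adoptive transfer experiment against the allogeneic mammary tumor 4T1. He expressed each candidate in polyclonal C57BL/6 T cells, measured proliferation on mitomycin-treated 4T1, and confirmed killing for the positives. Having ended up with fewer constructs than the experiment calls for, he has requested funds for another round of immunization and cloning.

The constructs he needs may already be in his freezer. Chains can confer killing without detectable proliferation against tumor, so he may have rejected roughly as many killers as he found. That estimate is uncertain, but he can check it before cloning again. He should rescreen the panel against both 4T1 and arrested BALB/c splenocytes, which share its haplotype, with syngeneic, untransduced and vector-only controls. Every chain passing either assay, and some passing neither, should be tested for killing. Those that kill 4T1 and spare a syngeneic tumor become his transfer candidates.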